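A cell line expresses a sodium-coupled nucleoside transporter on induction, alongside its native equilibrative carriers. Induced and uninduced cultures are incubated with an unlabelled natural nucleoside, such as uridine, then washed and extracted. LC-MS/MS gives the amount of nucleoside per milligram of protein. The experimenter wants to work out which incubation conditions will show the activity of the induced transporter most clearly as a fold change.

The instrument measures all the unchanged nucleoside left in the cells. Write the uninduced signal as U = E + B, where E is endogenous nucleoside and B comes from the medium. If induction adds a net amount T, the ratio is

R = (U + T)/U = 1 + T/(E + B).

Blocking equilibrative carriers is meant to lower B and, by stopping efflux, raise T. That reasoning omits E, which may also rise when exit is blocked. R falls whenever the control grows by a larger factor than T. If T doubles while U quadruples, R roughly halves despite the stronger signal.

Dipyridamole can impose this penalty with uridine, whereas blocking only ENT1 tends to keep controls low. The trapping explanation is untested, so measure R with no inhibitor, 50 nM nitrobenzylthioinosine and 5 µM dipyridamole. Give each its own substrate-free blanks to reveal changes in E, but leave them unsubtracted, since subtraction makes the denominator unstable.

Choose the largest R, expecting nitrobenzylthioinosine to suit uridine. Choose afresh for each substrate, because E is absent for a drug such as gemcitabine.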